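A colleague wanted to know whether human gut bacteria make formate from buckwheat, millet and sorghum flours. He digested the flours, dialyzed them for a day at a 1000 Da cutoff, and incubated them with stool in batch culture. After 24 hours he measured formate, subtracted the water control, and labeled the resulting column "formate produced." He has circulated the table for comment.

The heading claims more than was measured. Flour digests can retain formate despite thorough dialysis, and a flour-free control cannot correct for it. A positive entry could therefore conceal a decline from a high initial level.

He should repeat the incubation, measuring every culture right after inoculation as well as at the end. Each flour's effect is its own final-minus-initial change, less the same change in the control. All three flours need separate baselines, however alike they seem. Until he has them, he should list only endpoint concentrations and say that the formate's origin is unresolved.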